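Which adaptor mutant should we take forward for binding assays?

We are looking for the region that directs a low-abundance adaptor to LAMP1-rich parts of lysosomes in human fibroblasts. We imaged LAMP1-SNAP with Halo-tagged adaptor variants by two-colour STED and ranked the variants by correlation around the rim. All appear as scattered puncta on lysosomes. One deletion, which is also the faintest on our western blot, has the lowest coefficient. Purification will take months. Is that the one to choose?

Your lowest-scoring variant is also your least abundant, and even the others are only scattered puncta. You may have ranked expression. With so few labelled molecules per STED spot, rim profiles are dominated by chance detection, although lysosomal location is still evident.

Observed r ≈ true r × √(q1 × q2), where q is the share of each profile's variance that is real. Cut the adaptor's q to a quarter and r halves with no change in targeting.

Remeasure before purifying anything. Put Halo on LAMP1, since it generally labels better than SNAP, and keep STED for that channel. Make the variants GFP fusions and image them confocally, ahead of STED. Verify registration, trace LAMP1, and compute r along rims of similar size, with circularly shifted profiles as a baseline. Plot r against adaptor intensity.

Choose the deletion if it still falls below wild type at comparable, usable brightness. Try it first, because GFP's advantage is based on observed signal quality and is not guaranteed. If it remains barely detectable, or the domains are finer than about 250 nm, a low r settles nothing.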